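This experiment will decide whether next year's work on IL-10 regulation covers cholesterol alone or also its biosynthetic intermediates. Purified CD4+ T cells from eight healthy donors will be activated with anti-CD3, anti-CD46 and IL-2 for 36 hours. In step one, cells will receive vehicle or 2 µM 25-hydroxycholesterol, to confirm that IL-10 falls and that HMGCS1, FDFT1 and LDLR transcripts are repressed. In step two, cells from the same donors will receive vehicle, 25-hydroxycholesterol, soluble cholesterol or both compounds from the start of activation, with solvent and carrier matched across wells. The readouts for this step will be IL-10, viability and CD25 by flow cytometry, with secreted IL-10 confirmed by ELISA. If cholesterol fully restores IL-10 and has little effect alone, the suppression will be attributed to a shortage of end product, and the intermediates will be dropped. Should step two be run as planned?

The logic of the rescue is that 25-hydroxycholesterol shuts down the synthetic pathway, while added cholesterol replaces only its final product. Cells cannot convert cholesterol back into mevalonate, isoprenoids or precursor sterols, so recovery of IL-10 with the pathway still suppressed would be good evidence against a need for those intermediates. Paired donors control for individual variation, viability and CD25 cover death and failed activation, and the ELISA checks that staining reflects secretion.

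But will the pathway still be suppressed in the wells receiving both compounds? Soluble cholesterol is usually supplied in a cyclodextrin complex, at a considerable excess over 2 µM oxysterol. Cyclodextrin also binds 25-hydroxycholesterol, and cholesterol-rich complexes or particles could hold it in the medium or alter its delivery to the endoplasmic reticulum. Because both are added from the start, the inhibitor might never reach an effective level there. Matching the carrier controls for the carrier alone, but loaded and empty carrier need not distribute the oxysterol in the same way.

If that happened, synthesis of intermediates could continue and IL-10 would be normal. Cholesterol alone would have little effect, and viability and CD25 would look reassuring. This is exactly the pattern that the plan treats as grounds for dropping the intermediates, although their depletion would never have been tested. Step one offers no protection, because it confirms repression only in the absence of added cholesterol.

The same transcripts could separate these readings in step two. Cholesterol may repress them itself, so low levels would not prove that the oxysterol had entered. They would nevertheless show that IL-10 recovered while the synthetic programme remained off, which is what the decision requires. Interference is only a possibility, but excluding it costs little compared with a misdirected year.

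Step two should therefore be run with HMGCS1, FDFT1 and LDLR measured in all four conditions. The intermediates should be dropped only if IL-10 returns while repression remains as deep as with the oxysterol alone. If the transcripts rebound too, they should stay in the programme.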